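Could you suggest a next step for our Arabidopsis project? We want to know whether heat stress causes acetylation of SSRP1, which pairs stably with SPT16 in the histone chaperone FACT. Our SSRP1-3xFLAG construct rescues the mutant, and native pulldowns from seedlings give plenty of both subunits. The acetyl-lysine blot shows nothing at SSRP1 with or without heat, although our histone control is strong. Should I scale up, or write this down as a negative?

Before doing either, look at SSRP1 without its tag. A terminal tag can suppress acetylation while leaving growth and assembly intact, so rescue doesn't validate your blank. GFP does this to yeast Shs1, and a 3 kDa epitope apparently can too. That evidence covers just one protein, so test yours directly.

1. Tag SPT16 in plants whose SSRP1 is entirely native. This is the preparation that matters most.
2. Purify FACT from heated and control seedlings, using washes that retain SSRP1 well.
3. Divide the eluates between silver staining and blots. Check that SSRP1 separates from the bait, and verify the band by mass spectrometry.
4. Probe with two independent acetyl-lysine antibodies, since each misses some sites.
5. Divide the signal at SSRP1 by the amount recovered, running your FLAG preparation alongside.

If only native SSRP1 gives a signal, stop using the fusion for acetylation work. If both are blank, report that these antibodies detected none. A blank SPT16 band is inconclusive. Its tag could also affect SSRP1, which a pulldown with an antibody against native SSRP1 would check.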